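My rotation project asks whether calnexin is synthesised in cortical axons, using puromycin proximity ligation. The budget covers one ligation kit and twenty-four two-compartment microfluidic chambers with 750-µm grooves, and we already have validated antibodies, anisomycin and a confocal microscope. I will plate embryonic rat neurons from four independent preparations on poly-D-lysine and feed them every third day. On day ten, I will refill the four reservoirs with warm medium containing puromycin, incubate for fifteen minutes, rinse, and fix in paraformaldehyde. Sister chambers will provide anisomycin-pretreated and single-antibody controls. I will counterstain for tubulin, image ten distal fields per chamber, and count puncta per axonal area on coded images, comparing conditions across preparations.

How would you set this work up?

The step that concerns me is refilling all four reservoirs with puromycin. That labels the cell bodies, where most calnexin is presumably made, and puromycin releases the chains it tags from the ribosome. A punctum marks where a chain was at fixation, which need not be where it was made.

The grooves offer only partial protection. Diffusion over 750 µm should be slight in fifteen minutes, particularly for fragments inside the endoplasmic reticulum. Fast transport at one or two micrometres per second, however, could cover 900 to 1,800 µm. I cannot say how many calnexin fragments would travel that way, but the somatic pool is so large that a small fraction could rival the axonal signal. Those puncta would disappear with anisomycin and require both antibodies, so your controls would endorse them.

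Dendritic contamination worries me much less, since dendrites should rarely cross grooves this long by day ten. Coded images and four independent preparations also deal sensibly with counting bias and culture variation. One ambiguity will remain: calnexin is a chaperone for new glycoproteins, so existing calnexin next to another puromycin-tagged chain could also give a punctum. That limits how strongly a positive result can be worded.

I would add puromycin only to the two axonal reservoirs, keeping the somatic side about 50 µL fuller with drug-free medium so that flow opposes entry, and maintain that difference through the rinse. Each preparation's six chambers can supply two test chambers, two anisomycin controls and the two single-antibody controls. In the test chambers, image the cell bodies too, since somatic puncta at control levels will show that the isolation held without using extra chambers. Anisomycin-sensitive axonal puncta would then support local calnexin synthesis, with the chaperone caveat stated.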